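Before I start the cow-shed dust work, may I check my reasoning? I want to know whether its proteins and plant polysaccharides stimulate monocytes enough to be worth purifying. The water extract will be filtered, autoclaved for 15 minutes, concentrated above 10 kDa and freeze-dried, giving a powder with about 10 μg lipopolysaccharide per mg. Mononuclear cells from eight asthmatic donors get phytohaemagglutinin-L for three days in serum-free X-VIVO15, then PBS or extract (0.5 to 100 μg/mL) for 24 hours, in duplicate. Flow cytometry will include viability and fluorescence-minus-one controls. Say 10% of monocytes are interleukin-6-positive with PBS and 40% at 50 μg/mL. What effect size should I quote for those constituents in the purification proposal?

A monocyte in this experiment first spends three days among phytohaemagglutinin-activated T cells. It adheres, encounters interferon-γ and probably becomes primed to respond to microbial products. Some monocytes will die or remain stuck at harvest, so those measured are an activated subset. This limits extrapolation to resting cells, although selective loss is unlikely to explain a fourfold rise if recovery is similar between arms.

Then the extract arrives. At 10 μg lipopolysaccharide per mg, the 50 μg/mL dose delivers 500 ng/mL of endotoxin, and even the lowest dose delivers 5 ng/mL. Brief autoclaving does not reliably inactivate it, and its aggregates are retained above 10 kDa, whereas many proteins will have been denatured. Within minutes the monocyte signals through CD14 and TLR4, and within hours it makes interleukin-6.

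Could that exposure be too weak to matter? Monocytes typically respond strongly at roughly 0.1 to 10 ng/mL. Serum-free medium reduces sensitivity because it lacks lipopolysaccharide-binding protein, and environmental endotoxins vary in potency, but 500 ng/mL leaves ample room for both. Endotoxin alone could produce the whole response, and could also mask a real contribution from other constituents. Neither PBS nor the staining controls separates these possibilities.

No effect size can therefore be quoted for the proteins and polysaccharides. The increase of 30 percentage points, or fourfold, belongs to the whole extract and is most likely driven largely by endotoxin. Before proposing purification, the extract should be titrated with and without a TLR4 inhibitor such as TAK-242, alongside purified lipopolysaccharide matched for endotoxin activity to show that blockade is complete. An extract with verified endotoxin depletion would provide a complementary test, since other constituents might also use TLR4. Any response surviving these treatments is the figure worth pursuing, although bacterial lipopeptides, peptidoglycan and fungal glucans would remain candidate causes.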